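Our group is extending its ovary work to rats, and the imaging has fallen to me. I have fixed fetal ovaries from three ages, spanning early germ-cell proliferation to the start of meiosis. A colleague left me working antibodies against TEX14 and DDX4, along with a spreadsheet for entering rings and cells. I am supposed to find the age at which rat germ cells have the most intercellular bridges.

Before filling in that spreadsheet, I need to know whether a bridge is equally visible at each age. In mouse ovaries, TEX14 collects gradually on existing bridges, labeling around half at E12.5 and about 90% at E14.5. If rats behave similarly, my oldest samples could come out highest simply because their bridges are more mature. The mouse evidence is limited and the pattern is not established in rats, so I must measure it and cannot borrow a correction factor.

First, I'll confirm that a RacGAP (RACGAP1) antibody works in rat tissue, then stain with it alongside TEX14 and DDX4, adding a membrane marker if possible. For structures about 1 µm across, I need optical sections no more than 0.5 µm apart.

The crucial step is to find bridges with the TEX14 channel switched off. Every RacGAP ring, or bar seen edge-on, that joins two germ cells goes into my total, B. I'll inspect each in three dimensions, since ordinary midbodies and remnants also stain. Accepting only double-positive rings would amount to counting TEX14 again.

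Next, I'll switch TEX14 on and grade each bridge as absent, partial or complete. The last two grades make up T. Nearly every TEX14 bridge should also show RacGAP, and I'll revisit the staining if that fails.

Then I'll count germ cells, N, in the same volume. Each ovary gets B/N for abundance, 2B/N for connections per cell and T/B for the maturing or mature fraction. Because T/N = (B/N) × (T/B), the original spreadsheet would have blended two things. I'll choose the peak age from B/N.

Staining won't prove that every RacGAP-only ring is open or lasting. If bridges dwindle late, I'll check membranes before calling the cells separate, since mouse bridges eventually detach and leave wider openings. Cyst sizes would require sparse lineage labeling.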